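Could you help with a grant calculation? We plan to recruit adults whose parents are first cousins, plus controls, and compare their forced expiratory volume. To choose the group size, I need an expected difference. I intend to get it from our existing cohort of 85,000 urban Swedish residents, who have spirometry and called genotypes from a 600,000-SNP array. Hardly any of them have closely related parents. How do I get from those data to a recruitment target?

Your reference cohort is outbred, which is where the inbreeding estimator matters most. The standard F_UNI will vary substantially through fortuitous homozygosity at common SNPs, which says little about the rare recessives that probably matter. Its slope would be roughly var(F_ROH)/var(F_UNI) times the one based on runs of homozygosity. A ratio of one half would quadruple your recruitment target.

1. Start from unpruned, unimputed autosomal calls within one ancestry. Apply `--maf 0.05 --geno 0.03 --mind 0.03`.
2. In PLINK 1.9, use `--homozyg --homozyg-kb 1500 --homozyg-snp 50`, leaving the other defaults. Each resident's summed kilobases over 3,000,000 gives F_ROH.
3. Fit expiratory volume against F_ROH, age, sex and ten principal components. Your expected difference, Δ, is 0.0625 times the slope.
4. For 80% power at two-sided 5% significance, recruit about 16σ²/Δ² per group, where σ is the residual SD.
5. Repeat across the slope's confidence interval. Its standard error, about σ/(√N × SD(F_ROH)), may be large even in your cohort.

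Not every group finds F_ROH superior, so before fixing the budget, put both measures in one regression and see whether F_ROH holds most of the signal. Try adjusting for education and religiosity too, since social confounding could inflate Δ.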